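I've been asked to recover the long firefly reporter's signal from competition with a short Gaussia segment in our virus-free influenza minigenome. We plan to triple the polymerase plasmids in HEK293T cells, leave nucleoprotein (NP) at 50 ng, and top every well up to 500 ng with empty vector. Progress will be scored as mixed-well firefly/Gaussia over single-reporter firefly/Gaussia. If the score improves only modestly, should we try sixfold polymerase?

Overloading the treated cells with DNA is the obvious worry, but every well receives the same total.

I'm more concerned that we'd be steering by a comparison whose baseline can slide. When a reference sinks along with the thing being measured, a deficit seems to shrink. Bats that remain cold before evening flight supply a low benchmark for normal temperature, and their torpor gets undercounted.

Firefly alone is my benchmark. If it fades, suppression looks milder, and even the modest improvement could conceal a loss. Going to sixfold might just reward further fading.

In this assay, raising polymerase by itself lowers output, especially from the longer segment. NP probably becomes inadequate, even if adding it at baseline does nothing. Rescue comes when the two rise together.

So I'll next try threefold polymerase with 150 ng NP, alongside baseline and each increase separately, all at equal total DNA. I'll run the reporters singly and together, compare every raw reading with its baseline, and pursue only conditions that brighten firefly in the mixed wells.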